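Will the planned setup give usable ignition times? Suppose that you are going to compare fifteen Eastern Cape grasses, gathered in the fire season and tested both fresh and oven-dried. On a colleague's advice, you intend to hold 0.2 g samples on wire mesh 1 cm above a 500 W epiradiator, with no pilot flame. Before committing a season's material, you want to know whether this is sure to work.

Yes, you can rely on it for this material. Leaves resting on the disc itself catch fire straight away, so species cannot be told apart. Held 1 cm higher, fresh and dried leaves of a wide range of South African fire-season grasses ignite after roughly one to four seconds, with measurable species differences. The exact reason for the instant flame is unproven, but the remedy works regardless.

Match the conditions under which it holds. Use 2-mm mesh, get a thermocouple reading of 370–400 °C there before loading, and keep the vertical airflow at 0.1 m/s. Cut the leaves to 2 cm and don't skimp on the 0.2 g, because smaller portions may never flame. Take the delay from video at 25 frames per second, starting at placement.

Use fresh leaves within 48 hours of sealing them, and dry the others at 70 °C for 48 hours or more. Not every pair of species has to differ, and very wet leaves will be much slower than their dried counterparts.

Performance at other heights, powers or airflows is not established, so keep these settings and go ahead.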